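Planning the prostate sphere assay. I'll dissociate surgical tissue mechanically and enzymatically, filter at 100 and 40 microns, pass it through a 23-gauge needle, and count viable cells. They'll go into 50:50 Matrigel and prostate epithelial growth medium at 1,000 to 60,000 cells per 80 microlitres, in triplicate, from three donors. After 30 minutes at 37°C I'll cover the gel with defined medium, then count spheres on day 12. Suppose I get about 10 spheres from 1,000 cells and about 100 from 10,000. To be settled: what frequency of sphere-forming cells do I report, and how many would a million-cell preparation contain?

Sphere counting was developed largely on neural cells in suspension, and it relies on each sphere arising from one cell. Prostate epithelium is cohesive, so surviving clumps or reaggregation could break that assumption. However, your filters and needle remove most clumps, and the gel restricts movement. At 10,000 cells in 80 microlitres, cells sit roughly 200 microns apart. Substantial aggregation or crowding should also change the yield per cell with density, whereas yours holds over a tenfold range. Residual doublets would scale linearly, but they would need to be common to matter, which you can see while counting.

Surgical tissue also contains stromal and blood cells, unlike a pure epithelial culture. These rarely make compact spheres in this medium, so they mainly enlarge the denominator. That is fine for a frequency expressed per total viable cells.

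Report about 1%, or one sphere-forming unit per 100 viable dissociated cells, at day 12 under these conditions. A million viable cells prepared the same way would contain about 10,000. Calculate each donor's value from the linear range, leaving out the highest inputs if spheres merge or the yield plateaus. The figure measures sphere formation, and calling these cells stem cells would need evidence of self-renewal and differentiation.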